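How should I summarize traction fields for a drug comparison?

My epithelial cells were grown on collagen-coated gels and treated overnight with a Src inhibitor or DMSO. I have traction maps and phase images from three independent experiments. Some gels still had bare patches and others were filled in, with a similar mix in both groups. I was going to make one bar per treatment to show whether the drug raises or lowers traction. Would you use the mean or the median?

Either bar could show no effect when there are really two opposite ones. Control traction can be two to three times higher at about 80% coverage than after closure. If treated cells stay at a middle value, the drug lowers traction in open sheets and raises it in closed ones. Pooling can cancel these effects, and keeping just one coverage hides half the story.

Use your phase images to separate fields near 80% from completely closed ones, keeping almost closed fields apart. Calculate root mean square traction over covered area only, with the same reconstruction settings. Within each treatment and state, average by gel and then by experiment. Take E = ln(drug/DMSO) in each state, and report E_closed − E_open with a confidence interval across experiments. If any combination is missing, rerun all four together, adjusting seeding to keep culture and dosing times equal.

Replace the bars with absolute traction plotted against coverage. The reversal has not been widely tested, and this plot shows whether your controls, your treated cells or neither change.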